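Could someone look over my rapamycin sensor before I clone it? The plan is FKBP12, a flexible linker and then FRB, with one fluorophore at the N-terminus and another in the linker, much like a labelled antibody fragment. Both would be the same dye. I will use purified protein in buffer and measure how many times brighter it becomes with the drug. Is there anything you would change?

That fluorophore in the linker stands out. Two dyes can help antibody sensors, but in this fusion the linker dye reduces the ratio of fluorescence with rapamycin to fluorescence without it. Remove it, and swap your domains too, because a single N-terminal dye responds more when FRB leads. Expect about 1.5-fold brightening with ATTO520 in that layout.

For a different pair, begin with the more tryptophan-rich domain in front, but compare both orders, since that count is not an established predictor. For yours, clone FRB-FKBP12 with just one N-terminal ATTO520.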